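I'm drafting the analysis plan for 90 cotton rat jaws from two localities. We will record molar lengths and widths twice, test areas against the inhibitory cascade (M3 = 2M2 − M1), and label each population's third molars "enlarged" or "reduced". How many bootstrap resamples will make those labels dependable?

Your labels rest on one analytical choice, which every resample will repeat. Resampling measures only the variation that it is allowed to see. Aging researchers find that a treatment's classification can change between cohorts despite narrow intervals, probably because curve parameters compensate for each other as animal care varies.

Area is your one cohort, so to speak. A population with narrow third molars could be firmly labelled "reduced" while exceeding the predicted length.

A few thousand resamples will do, but run them for both length and area. The direction can flip between these measures, as it does in at least one rodent species, and neither is the proven standard. Within each locality, calculate D = (M3 − 2M2 + M1)/M1 both ways on identical jaws. Tabulate each direction with its 95% interval, and assign a single label only where both intervals lie on the same side of zero.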